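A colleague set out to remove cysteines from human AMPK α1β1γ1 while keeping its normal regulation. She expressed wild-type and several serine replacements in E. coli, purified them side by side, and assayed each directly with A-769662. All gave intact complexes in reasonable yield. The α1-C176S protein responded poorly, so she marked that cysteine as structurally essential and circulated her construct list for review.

Proteins purified side by side can still carry different phosphates. During bacterial expression, wild-type AMPK autophosphorylates β1-Ser108 on somewhat over half its molecules, whereas C176S leaves the site essentially bare. Because this phosphate steadies the A-769662 pocket, her assay cannot distinguish structural damage from a missing modification.

She should withdraw the label "essential" until she has compared the proteins in the same state. She can either dephosphorylate both or incubate both with CaMKK2 and MgATP until Thr172 and Ser108 phosphorylation stop rising. Mass spectrometry is the better confirmation, as the nearby substitution might alter pThr172 antibody binding. After CaMKK2, functional C176S should answer to AMP and to A-769662 individually.

Two checks on her untreated stocks would support this diagnosis. A blot should show pSer108 only in wild-type, with equal α1 and β1 and no pThr172, against a CaMKK2-treated positive control. AMP combined with A-769662 should still activate the mutant.

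This behaviour is not widely confirmed, and she should measure her other replacements without assuming that they share it.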